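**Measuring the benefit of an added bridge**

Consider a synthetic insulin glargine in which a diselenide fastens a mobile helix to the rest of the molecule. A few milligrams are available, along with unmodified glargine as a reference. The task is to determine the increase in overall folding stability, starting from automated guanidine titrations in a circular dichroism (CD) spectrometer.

Reserve material for NMR hydrogen exchange. This bridge hardly slows the most protected core amide, although two-state CD fitting predicts about fivefold slowing. Which technique better reflects global stability remains unsettled.

Examine both proteins by both techniques, holding buffer, pH and temperature constant and keeping dimers low. From that amide's exchange rates, calculate the gain as RT ln(k_parent/k_variant), and tabulate it beside the CD gain. Retain the CD figure if they agree within error. If exchange gives much less, publish the pair and describe neither as the global gain.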